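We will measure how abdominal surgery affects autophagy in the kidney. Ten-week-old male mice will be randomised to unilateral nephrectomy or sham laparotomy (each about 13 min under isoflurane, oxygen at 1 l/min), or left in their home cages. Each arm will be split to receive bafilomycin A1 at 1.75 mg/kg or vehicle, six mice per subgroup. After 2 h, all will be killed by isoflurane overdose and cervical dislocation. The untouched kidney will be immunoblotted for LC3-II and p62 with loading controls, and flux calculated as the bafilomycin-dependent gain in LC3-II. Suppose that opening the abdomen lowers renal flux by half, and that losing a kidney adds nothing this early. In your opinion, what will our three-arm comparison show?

Let's write each arm as bafilomycin minus vehicle and see what cancels. Terminal isoflurane is shared by everyone. Operative isoflurane and oxygen cancel between sham and nephrectomy, but not against the home cage, so could they produce the drop themselves?

Anaesthetics can alter autophagy, but we have 13 minutes of exposure against a 120-minute accumulation window. Even stopping flux completely for that time would remove only about a tenth of the signal. To mimic or cancel a halving, we would need a large effect persisting long after waking, which is unlikely with brief isoflurane in mice kept warm. An anaesthesia-only group would separate it formally.

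We also need comparable bafilomycin exposure. If we inject intraperitoneally, leakage through the wound could mimic low flux, but dosing after secure closure makes losses of that size unlikely. Losing one kidney should matter little to exposure over two hours for such a lipophilic drug.

So we expect the largest bafilomycin-dependent LC3-II gain in home-cage mice, and roughly half that gain in both sham and nephrectomy mice, with little difference between those two. Any p62 change will probably be weaker this early. The comparison should correctly assign the suppression to the operation, with nothing detectable added by kidney removal.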